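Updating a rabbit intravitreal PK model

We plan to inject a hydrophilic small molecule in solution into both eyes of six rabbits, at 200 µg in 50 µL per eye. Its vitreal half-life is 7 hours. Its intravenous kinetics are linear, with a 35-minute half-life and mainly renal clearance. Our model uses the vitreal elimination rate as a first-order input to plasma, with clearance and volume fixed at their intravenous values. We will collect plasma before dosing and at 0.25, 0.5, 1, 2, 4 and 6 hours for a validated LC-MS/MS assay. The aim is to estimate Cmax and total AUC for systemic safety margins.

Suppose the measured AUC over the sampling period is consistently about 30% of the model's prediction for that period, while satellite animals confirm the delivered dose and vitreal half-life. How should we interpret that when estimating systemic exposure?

Your sampling ends before one vitreal half-life has passed. Even under your model, about 55% of the dose is still in the vitreous at six hours, and only about 40% of the total plasma AUC has accrued. Measuring 30% of that means you have seen roughly 12% of the predicted total, which leaves open whether the shortfall is lost or merely late.

The satellites rule out underdosing, substantial reflux and slower vitreal elimination. Linear intravenous kinetics make a threefold rise in clearance unlikely, and a validated assay argues against poor recovery. The weak assumption is that drug leaving the vitreous enters plasma immediately.

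A hydrophilic molecule probably leaves largely through the aqueous humor, which adds a transit step. With aqueous turnover taking an hour or two, I would expect that alone to lower your early AUC to roughly 70 to 80% of prediction, so it is unlikely to explain the whole gap. But the drug also passes the lens, iris, ciliary body and retina, where it could be held and released later, including from melanin if your rabbits are pigmented. That would give a later, lower peak with the same total AUC, though results on such slow transit differ between labs, and some drugs peak early. Alternatively, it could be metabolized in those tissues, which would truly reduce parent exposure. Mainly renal clearance makes this less likely, but cannot exclude it during hours of contact with the eye. Both explanations fit the same vitreal half-life and the same six-hour AUC.

I would read the result as probably delayed input, with moderate confidence, and I am sure it does not establish 30% bioavailability. Scaling total AUC down accordingly could overstate your safety margin about threefold. Keep total AUC at the full 400 µg per rabbit divided by intravenous clearance, and retain the modeled Cmax as a likely conservative estimate, since the real peak may fall after your last sample.

Extend plasma sampling to about 48 hours, and extrapolate from the observed terminal slope, because the 35-minute half-life will not govern the tail. Lower the exposure estimate only if that completed curve still falls short.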